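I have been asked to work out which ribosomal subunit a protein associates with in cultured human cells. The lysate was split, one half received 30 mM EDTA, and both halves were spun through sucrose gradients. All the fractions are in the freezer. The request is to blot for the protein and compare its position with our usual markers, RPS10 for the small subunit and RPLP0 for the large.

The 30 mM EDTA matters, because it appears to strip essentially all RPS10 from the small subunit. I should expect that band at the top, away from 18S rRNA, and some RPLP0 will leave its subunit too. I will therefore extract RNA across both gradients, place the subunits by 18S and 28S rRNA, and blot every fraction, including the loading zone. The RPS10 evidence is qualitative and from one cell line, so I will check it here and trust only markers that follow their rRNA.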